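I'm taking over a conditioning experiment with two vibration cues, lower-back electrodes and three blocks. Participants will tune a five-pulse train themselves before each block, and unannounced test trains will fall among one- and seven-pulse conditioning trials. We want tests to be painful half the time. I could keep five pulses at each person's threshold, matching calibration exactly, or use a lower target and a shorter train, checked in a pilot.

Differences in sensitivity between people are the obvious worry, but individual settings take care of those.

The first option matches the electricity while changing who is in charge of it. What we do to ourselves, knowing when, probably hurts less than what is done to us, and painful trials in between may sensitize. My tests would overshoot, and with both cues nearly always painful, a conditioning difference could be squeezed out of sight.

I'll go lower and shorter, without assuming that it's enough. Even three pulses at a self-set subthreshold current can hurt about three times in four. Retuning won't rescue me, since ratings can rise along with the currents.

I'll calibrate with a neutral vibration to −5 on the −50 to +50 scale, and pilot three pulses in the real sequence. If the average across cues is well over 50% painful, I'll try the untested options of two pulses or −10, then repilot and check that seven still hurt.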